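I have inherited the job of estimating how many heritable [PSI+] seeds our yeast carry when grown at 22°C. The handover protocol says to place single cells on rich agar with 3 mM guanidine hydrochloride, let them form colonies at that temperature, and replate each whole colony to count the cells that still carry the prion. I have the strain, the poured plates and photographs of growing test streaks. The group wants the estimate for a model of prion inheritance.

My count only works if cells keep dividing while seed multiplication is blocked, so that the original seeds end up in separate descendants. The recipe is gentle at 30°C, but at 22°C it can stall even wild type. Those streaks don't reassure me, because sparse cells fare worse. Nor would stalled cells tell me that Hsp104 is needed in the cold.

I'll ask whether I can grow the starting culture at 22°C and do the guanidine outgrowth at 30°C. That is simplest, though it assumes the shift preserves the starting seed number.

If everything must stay cool, I'll spot dilutions of our strain and wild type on 0, 0.5, 1, 2 and 3 mM at 22°C, with wild type at 30°C to check the batch. I'll wait for late colonies and take the highest dose that reliably supports isolated ones.

Then I'll passage cells at that dose and score curing without drug against untreated cells, since partial inhibition would let seeds multiply and inflate my estimate. The evidence is too thin to promise a workable dose, so the model must wait for this check.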